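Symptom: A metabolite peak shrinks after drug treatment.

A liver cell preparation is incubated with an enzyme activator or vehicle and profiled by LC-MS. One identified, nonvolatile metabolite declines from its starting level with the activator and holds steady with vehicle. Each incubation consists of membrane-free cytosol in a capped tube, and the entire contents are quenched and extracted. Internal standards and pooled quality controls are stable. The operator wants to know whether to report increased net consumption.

The usual reading is that a falling metabolite is being used faster than it is made, and its weakness is that it overlooks export. Intact cells can release a compound into a large volume of medium, where it slips below the peak-picking threshold. In that setting, the raw medium data need checking before the decrease is dismissed as depletion.

Here the preparation has no membranes, and everything in the tube is extracted. There is no unsampled compartment to receive the metabolite, so the usual reading stands.

1. Normalize the peak to its internal standard and convert it to concentration with a calibration curve.
2. Fit concentration against time over the early, linear interval for each independent incubation.
3. Subtract the vehicle disappearance rate from the activator rate, divide by protein concentration, and report the difference with its confidence interval.
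4. Run heat-inactivated cytosol with the activator to check that the loss requires active enzymes.

Report increased net consumption. To assign it to a particular reaction, add labeled metabolite and follow the label into the expected product.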